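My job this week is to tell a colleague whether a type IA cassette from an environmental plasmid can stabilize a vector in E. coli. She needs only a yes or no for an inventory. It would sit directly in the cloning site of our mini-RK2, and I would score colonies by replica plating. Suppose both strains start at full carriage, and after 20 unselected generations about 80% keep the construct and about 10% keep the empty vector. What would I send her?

I should send her a yes and keep the plain construct. On those numbers, the cassette already stabilizes the vector, and that is all the inventory asks.

The time to consider rebuilding is when a cassette and its empty control are lost at about the same pace. A functional system can give that result: RA3 between lac operators does so on mini-RK2 in DH5α unless the backbone carries lacIq. Faced with a negative, I would try flanking operators and lacIq before writing the cassette off.

Here, though, the control would be disappearing quickly while most cells held on to the construct. There would be no missing activity to explain, and another round of cloning could not change my answer to her question.

So the work is routine. I'll divide resistant colonies by total colonies for each strain at the start and at 20 generations, and finish the usual 40-generation plates. Then I'll enter the cassette as functional on mini-RK2 in E. coli, with the control counts beside it.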